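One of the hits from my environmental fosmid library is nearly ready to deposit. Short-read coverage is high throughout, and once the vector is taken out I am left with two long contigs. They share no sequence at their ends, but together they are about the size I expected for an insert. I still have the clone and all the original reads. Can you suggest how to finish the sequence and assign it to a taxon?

Reads much shorter than a vector cannot tell its identical copies apart. Your result could therefore come from two independent inserts alternating with two backbones in a single circle, and a single taxon might be the wrong answer. The expected size is no safeguard, because lambda packaging accepts about 38 to 52 kb in total, which can leave room for a second backbone.

Start from a restreaked colony, since mixed clones confuse the diagnosis. In untrimmed reads, two contig ends touching vector suggest one insert, and four suggest two. This screen is reasoned from the structure and remains unvalidated, so settle the question with long reads. Assemble with vector included, and insist on reads extending across each complete backbone into unique sequence on either side. Confirm with a digest that cuts only once per backbone, giving one fragment or two.

Deposit a single insert if the contigs connect without vector. If vector divides them, annotate and classify each separately. Should you deposit sooner, give both possible explanations and say that linkage in the source DNA is undetermined.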